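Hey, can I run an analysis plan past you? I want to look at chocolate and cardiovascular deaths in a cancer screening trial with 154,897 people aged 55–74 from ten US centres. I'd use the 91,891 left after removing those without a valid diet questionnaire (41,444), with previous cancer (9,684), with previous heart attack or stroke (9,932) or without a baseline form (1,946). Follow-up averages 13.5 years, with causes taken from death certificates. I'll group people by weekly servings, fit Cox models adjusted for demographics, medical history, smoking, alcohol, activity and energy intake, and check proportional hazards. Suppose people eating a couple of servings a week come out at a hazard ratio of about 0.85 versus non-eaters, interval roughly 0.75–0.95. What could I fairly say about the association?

My eye goes first to the 63,006 people removed, about 41% of the trial. Could that manufacture the association? Nearly 20,000 are excluded for previous disease, which sensibly defines the population and reduces the chance that illness changed their diet. The 41,444 without valid diet questionnaires may well be less healthy than respondents, but that alone mainly affects whom the result describes. To create a ratio of 0.85, inclusion would have to depend jointly on chocolate intake and later cardiovascular death, beyond the adjusted factors. As a rough calculation, with about 30% of otherwise eligible people missing and similar death rates, they would need a ratio around 1.4 to 1.5 to cancel yours. I see no reason to expect such a reversal.

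Then I think about who eats no chocolate. Some abstain because of diabetes, weight or poor health. Your exclusions and medical history adjustment address much of this, provided diabetes and body size are covered, but some confounding can remain. An unmeasured factor associated with both abstaining and cardiovascular death by roughly 1.6-fold each could, at the extreme, explain the estimate. That is enough to keep me from claiming causation, although it doesn't prevent reporting an adjusted association.

Assuming the proportional hazards check is satisfactory, I'd write: "Among screening trial participants aged 55–74 with valid dietary data and no previous cancer, heart attack or stroke, eating about two servings of chocolate a week was associated with a 15% lower hazard of cardiovascular death than eating none over a mean of 13.5 years (adjusted hazard ratio 0.85, 95% confidence interval 0.75–0.95)." That is a modest inverse association, compatible with a hazard about 5 to 25% lower, and your plan supports reporting it as an observational finding.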